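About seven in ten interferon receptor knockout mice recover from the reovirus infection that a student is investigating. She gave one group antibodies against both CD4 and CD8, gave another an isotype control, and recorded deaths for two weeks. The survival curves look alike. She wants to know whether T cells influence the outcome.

**Can she dismiss T cells?**

No. The subsets can injure tissue and restrain each other, so mice missing both may survive better than mice missing either.

**What should she run?**

She needs concurrent isotype, anti-CD4, anti-CD8 and combined groups, sized to detect single-depletion effects. She should weigh daily and measure tissue virus around three weeks, since survivors may recover or clear virus slowly.

**Will single depletion necessarily be worse?**

No. That pattern comes from one immunodeficient model, and others differ. She must check survival, weight and late virus across her four groups.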